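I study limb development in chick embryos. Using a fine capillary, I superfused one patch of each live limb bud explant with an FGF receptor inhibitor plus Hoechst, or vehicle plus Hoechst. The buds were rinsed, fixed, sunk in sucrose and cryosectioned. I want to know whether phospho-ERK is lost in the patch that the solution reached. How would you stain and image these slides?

Locate the patch on dry sections first, and do the antibody work afterward. Hoechst loaded into living tissue can stay confined through sectioning, only to label nuclei everywhere when the slide is rehydrated. An enlarged patch would pull unexposed cells into your measurement and could hide a real loss of phospho-ERK.

Warm your slides with desiccant in a shut box, then dry them in air, shielded from light. Record the blue patch and the full bud outline without buffer, mounting medium or coverslip. Once you have a clear map, immunostain and reimage.

Superimpose the pair using the ectodermal edge and any tears or vessel openings. Do not use the phospho-ERK gap as a guide, because that assumes the answer. Center equally sized regions on the dry patches and compare the stained fraction of tissue between inhibitor and vehicle buds at matching anatomical positions.

The evidence for dye spreading is qualitative and comes from tumor slices. Find out whether limb buds do the same by imaging a spare section before and after adding buffer.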